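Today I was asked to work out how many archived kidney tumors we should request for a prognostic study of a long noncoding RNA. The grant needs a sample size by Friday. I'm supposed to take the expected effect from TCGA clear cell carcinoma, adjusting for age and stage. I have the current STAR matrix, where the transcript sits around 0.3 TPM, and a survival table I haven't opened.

Required deaths scale with 1/(ln HR)², so halving the log hazard ratio quadruples the study. With so few reads, that input could depend heavily on processing. Standard quantifications can correlate at only about 0.4, and one download would conceal it.

I'll name STAR as primary now and fetch legacy RSEM from Xena too, where both are already logged. After matching primary tumors by patient, and aliquot where possible, I'll calculate Spearman and Pearson correlations and agreement about the median. Then I'll standardize each as (x − mean)/SD and fit identical Cox models, with age and stage, to identical patients.

The grant will show the agreement, both hazard ratios with intervals, and the sample size each implies. If conclusions differ, I'll keep STAR as primary and flag the effect as processing-sensitive. I mustn't pick whichever makes the study affordable.

There is little evidence on how often such disagreement happens, and my check won't reveal which source is right. It will show whether our budget rests on a processing choice.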